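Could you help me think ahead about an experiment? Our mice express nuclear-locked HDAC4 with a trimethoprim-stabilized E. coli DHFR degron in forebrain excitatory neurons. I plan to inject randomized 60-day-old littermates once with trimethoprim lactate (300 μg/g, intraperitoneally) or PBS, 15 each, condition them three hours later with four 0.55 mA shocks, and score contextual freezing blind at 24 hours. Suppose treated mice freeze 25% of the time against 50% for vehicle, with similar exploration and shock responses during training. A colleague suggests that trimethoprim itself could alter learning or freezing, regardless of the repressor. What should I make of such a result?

I'll start with how much drug is present, and when. A 25 g mouse receives 7.5 mg, or about 20 µmol, which might give brain concentrations of roughly tens of micromolar at the peak. With a half-life in mice of around an hour or less, I'd expect a few micromolar at conditioning and essentially none at testing. The bacterial degron binds trimethoprim tightly enough to be stabilized at such levels, and three hours allows repressor to accumulate before the transcription that follows training.

Could the same exposure impair memory directly? Mammalian DHFR is thousands of times less sensitive than the bacterial enzyme, with substantial inhibition needing roughly hundreds of micromolar. Brain exposure probably falls short of that, and a pulse lasting hours is unlikely to exhaust folate pools that turn over in days.

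The dose is large, though, so I also wonder about malaise, or a drug state present at training but absent at recall. To halve freezing, either would probably have to be pronounced. By training, most of the drug should have cleared, and the mice explore and react to shocks normally. That doesn't exclude a subtle effect on consolidation, but it makes these poor explanations for a fall from 50% to 25%. A direct effect on freezing the next day, some twenty or more half-lives later, is less plausible still.

I would therefore read the result as impaired contextual fear memory, most likely caused by stabilized nuclear HDAC4. Because drug and stabilization go together in this design, I'd answer the colleague directly by giving transgene-negative littermates the same trimethoprim or PBS injections, and I expect both groups would freeze about equally. I'd also confirm nuclear repressor at three hours. The 24-hour test alone won't distinguish impaired acquisition from impaired consolidation.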